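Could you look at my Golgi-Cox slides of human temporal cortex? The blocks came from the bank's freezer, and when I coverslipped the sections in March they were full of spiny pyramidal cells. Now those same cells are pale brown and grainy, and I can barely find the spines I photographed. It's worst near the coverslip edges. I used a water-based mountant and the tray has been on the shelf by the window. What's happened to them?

From your description, the stain has faded, most likely because of the water-based mountant, with sunlight and warmth speeding it up. The black mercury deposit is unstable in aqueous media, and thin structures such as spines go first. Worse fading at the edges fits air getting in. Freezing isn't to blame, since the spines were there in March.

The lost detail is unlikely to return, so I would do this:

1. Move the tray somewhere dark, cool and dry, back up the March photographs, and image anything still useful now. Don't count spines on faded slides, as even the centres may undercount.
2. Soak the coverslip off one expendable slide in distilled water and remount as below. If that stabilises it, do the rest. Any spare impregnated tissue is a better bet for counts.
3. For new sections, develop as usual, treat with 5% sodium thiosulfate for about 10 minutes unless your kit specifies otherwise, and wash thoroughly, because residues also promote fading.
4. Dehydrate through 50, 70 and 95% ethanol, then three changes of 100%, about five minutes each. Clear in xylene and mount in a resin such as Permount. Milkiness in xylene means water remains, so return to fresh absolute ethanol.

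Dry the slides flat in the dark, box them, and collect your z-stacks within a few weeks.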